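Glance at a blot of macrophage-like cells infected with mycobacteria, and you might call everything near 30 kDa the activated form of gasdermin D, a cell-death protein. Yet two fragments can lie there, and only one matches the pore-forming form. Measure them together and you exaggerate activation.

Now consider a disordered protein secreted by yeast. Proteases shorten it, while attached sugars slow it on a gel, so a fragment can run high enough to pass for the whole protein. In both cases, different molecules can reach one position, and we see the one we came for.

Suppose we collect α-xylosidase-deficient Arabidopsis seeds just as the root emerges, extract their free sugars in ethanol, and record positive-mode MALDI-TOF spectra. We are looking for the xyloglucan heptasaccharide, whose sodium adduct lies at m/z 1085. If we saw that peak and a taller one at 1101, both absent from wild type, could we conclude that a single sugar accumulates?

Our mass axis is the gel lane, and 1101 is the band with a ready explanation: potassium instead of sodium, 15.974 Da heavier. But an additional oxygen gives 15.995 Da, and these seeds do hold substantial oxidized sugar. Saying "a single sugar" would overcount the unmodified form and erase the other.

A longer gel run can split the gasdermin doublet, but our pair needs resolving power above 50,000, beyond routine MALDI-TOF. So call 1101 oxidized, potassium-bound or both until you have run high-resolution negative-mode LC-MS/MS. Both metal adducts correspond to one deprotonated ion, 1061.341, whereas oxidized sugar appears at 1077.336. Fragment that ion, look for the usual 120 Da cross-ring loss to become 136, and measure each form on its own.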